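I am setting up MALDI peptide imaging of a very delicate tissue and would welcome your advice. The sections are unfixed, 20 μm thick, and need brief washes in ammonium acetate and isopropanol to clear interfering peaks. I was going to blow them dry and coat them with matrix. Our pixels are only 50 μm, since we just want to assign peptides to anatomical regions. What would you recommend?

Keep the sections submerged in isopropanol and load them directly into a critical point dryer. Replace the solvent completely with liquid CO₂, hold above 1200 psi and 31 °C for 4 min, and release the pressure slowly while warm. Both blowing and desiccating can open cracks that matter at 50 μm, probably because the retreating liquid surface pulls on the tissue. Supercritical drying eliminates that surface, reducing cracking while leaving peptides detectable and in place. The evidence is narrow, so check cracking and peptide maps against conventionally dried neighboring sections.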